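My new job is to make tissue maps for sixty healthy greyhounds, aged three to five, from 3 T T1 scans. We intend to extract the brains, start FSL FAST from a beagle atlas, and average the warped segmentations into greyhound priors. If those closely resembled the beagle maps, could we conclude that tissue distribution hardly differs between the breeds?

The reference for our comparison is also an untested input to every fit. When one part of a calculation is prescribed, its faults tend to emerge in the parts being solved for. Simulators see this when they prescribe too little noise for an energy curve, and the fitted curve grows bumps that reflect the setting more than the molecule.

For us, the beagle atlas is prescribed and the greyhound tissue labels are solved for. Any push it gives to all sixty dogs would survive averaging. That might hide a breed difference, although I don't know the direction of any bias in dogs. Resemblance alone wouldn't justify the conclusion.

What is known comes from adult humans: standard MNI priors can bias FAST even if they only start it, and age-matched priors work best when built from prior-free segmentations. I'll therefore segment without the atlas, inspect the partial volume maps, and average them on a template of these similarly aged dogs. I'll resegment with the resulting priors, adding `-P` to carry them beyond initialization into final classification. Before comparing breeds, I'll score both routes against manual grey and white matter labels on held-out dogs.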